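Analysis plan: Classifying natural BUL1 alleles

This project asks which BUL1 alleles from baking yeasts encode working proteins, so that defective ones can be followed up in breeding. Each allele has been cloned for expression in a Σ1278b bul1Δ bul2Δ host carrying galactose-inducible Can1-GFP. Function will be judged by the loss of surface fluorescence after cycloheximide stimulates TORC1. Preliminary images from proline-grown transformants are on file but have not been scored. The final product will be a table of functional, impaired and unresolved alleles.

Classification is meaningful only if the empty-vector host fails to internalise Can1. On proline, cycloheximide can remove Can1 without Bul1, Bul2 or Art1, making a dead allele appear functional. The preliminary images will therefore not be used to classify alleles.

1. We will collect new images from cells in minimal medium, buffered to pH 6.1, containing 10 mM ammonium sulfate as sole nitrogen source. The response then depends on Bul1/2, and cycloheximide can still increase TORC1 activity.
2. We will complement auxotrophies genetically and supply no arginine, lysine or histidine. Arginine transport exposes Can1 to Art1, and the weaker substrates may too.
3. Controls will include empty vector, reference BUL1, wild type, art1Δ, the triple mutant and Rsp5-deficient cells. Separate cultures given 5 mM arginine will verify Art1 function.
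4. After galactose induction, cultures will receive 3% glucose for one hour, followed by three hours with or without 50 µg/mL cycloheximide.
5. Concentric ellipses including and excluding the plasma membrane will give R, the mean membrane intensity divided by the mean internal intensity. Each culture's response will be treated R divided by untreated R.
6. Samples taken at 30 minutes will be immunoblotted for Can1 ubiquitin conjugates. A rapamycin-sensitive Npr1 mobility shift will confirm TORC1 stimulation.
7. We will proceed only if empty vector gives a response near one and reference BUL1 gives a clearly lower value. Alleles matching the reference will be called functional, consistently weaker ones impaired, and inconsistent ones unresolved.
8. Any follow-up requiring proline will use ammonium as the stimulus, with YPT6 deleted to prevent Can1 from returning to the surface.

The proline bypass has little supporting data and no known mechanism, so we will examine empty-vector cells in both media and report them separately. Because cycloheximide may also hinder recycling on ammonium, we will not ascribe vacuolar delivery solely to TORC1.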